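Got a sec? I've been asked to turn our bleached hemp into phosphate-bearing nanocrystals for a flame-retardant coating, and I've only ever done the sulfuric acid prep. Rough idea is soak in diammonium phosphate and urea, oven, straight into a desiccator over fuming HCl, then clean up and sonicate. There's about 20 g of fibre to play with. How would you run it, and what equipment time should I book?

I'd add a wash between the oven and the desiccator. Unwashed, incompletely cured fibre can blacken instantly and irreversibly in HCl gas even when dry and white, apparently from urea residues. Your mixture probably carries that risk over fuming acid too. Try 2 g first, then split the rest into two batches.

Per 10 g of chopped hemp, soak in 5 g diammonium phosphate and 12 g urea in 40 mL water. Dry at 70 °C, cure at 150 °C for 20 to 30 minutes, wash to low conductivity and air-dry. To skip that wash, cure instead at 105 °C until the mass levels off, let it regain ambient moisture and test a pinch over the acid.

Spread it thinly over 37% HCl in a glass desiccator in the hood. Sample the pilot at 6, 12 and 24 hours, and use the shortest exposure that gives rods on sonication. Unlike in the sulfuric prep, the fibre will look almost unchanged. Wash, adjust to pH 9, dialyse, sonicate at 1 wt% on ice and spin out coarse material. Use ammonia for that adjustment, since the ammonium form releases char-promoting acid when heated.

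Book a day on an extracted oven (three for the 105 °C cure) and two days of hood space per batch, plus half a day each for the centrifuge and probe sonicator. Allow four days for dialysis, then sessions for titration, AFM and TGA. A microfluidizer is better for litre volumes.

If vapour hydrolysis is patchy, reflux untreated hemp in 2.5 M HCl for 30 to 60 minutes, wash and phosphorylate afterwards.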